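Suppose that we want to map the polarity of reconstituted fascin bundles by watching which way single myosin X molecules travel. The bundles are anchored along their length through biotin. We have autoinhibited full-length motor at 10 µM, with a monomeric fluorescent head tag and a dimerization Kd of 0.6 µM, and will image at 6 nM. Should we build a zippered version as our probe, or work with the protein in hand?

Bundles swinging round during the recording would spoil the map, but the anchors prevent that. More consequential is the gulf between the concentration at which the probe is kept and that at which it is used. Partners that have bound in a concentrated solution remain together after dilution until they happen to let go, and even weak partners may be slow to do so.

For our motor, the equilibrium formula gives 2% dimer in the chamber, which seems to demand a zipper. Yet the starting value is the stock's 84%. An off-rate guessed from a typical on-rate is too uncertain to tell us which figure is nearer the truth during filming, so trusting the smaller could cost weeks of needless construction.

We should therefore take the second route. Native myosin X is known to give plenty of runs just after dilution, with no cargo added, and persistence of stock dimers is the likely explanation. Inhibited molecules do not prevent the active ones from reporting direction. Anchor the bundles and find focus first. Only then dilute the 10 µM stock to 6 nM, load at once, and record for a few minutes at 5–10 frames per second. Return to the concentrated stock for each new map.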